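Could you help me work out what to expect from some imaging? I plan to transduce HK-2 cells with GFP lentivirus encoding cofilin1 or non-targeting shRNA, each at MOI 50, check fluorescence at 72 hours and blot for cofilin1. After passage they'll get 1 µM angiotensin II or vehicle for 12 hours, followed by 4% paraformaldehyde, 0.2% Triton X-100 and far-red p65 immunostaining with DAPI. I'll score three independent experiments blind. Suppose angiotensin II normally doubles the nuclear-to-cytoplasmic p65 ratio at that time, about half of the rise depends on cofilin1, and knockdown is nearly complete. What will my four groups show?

Lentivirus at MOI 50 could conceivably activate NF-κB itself, but to obscure your result it would have to keep p65 substantially nuclear for days. Any response to viral entry should largely have faded after 72 hours and a passage, and both shRNA groups receive the same dose.

Set the ratio in non-targeting, vehicle-treated cells to 1. Doubling adds one unit, and nearly complete knockdown removes about half of that increase. Assuming cofilin1 loss leaves resting p65 unchanged, expect roughly 1.0 for non-targeting shRNA with vehicle, 2.0 for non-targeting shRNA with angiotensin II, 1.0 for knockdown with vehicle and 1.5 for knockdown with angiotensin II.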